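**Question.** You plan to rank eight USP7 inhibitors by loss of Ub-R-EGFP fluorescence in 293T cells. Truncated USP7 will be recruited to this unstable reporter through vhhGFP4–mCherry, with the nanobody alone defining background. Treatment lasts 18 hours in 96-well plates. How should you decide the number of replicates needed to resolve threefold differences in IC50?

**Model answer.** Replication depends on the assay window, which is here defined by removing an entire protein, whereas a drug removes only its activity. Material can move a readout simply by being present. Yeast raise the electrical resistance across gut cell layers, possibly just by settling on them, and so can conceal opening junctions.

Inhibited USP7 likewise remains on the reporter. The nanobody control will exaggerate the signal available to be lost, so the power calculation will be optimistic and potent compounds will appear inactive.

With vhhGFP4, dead USP7 in fact stabilizes the reporter nearly as well as active USP7, perhaps by shielding it. Extra wells cannot restore that window. Weaken the nanobody with R35Q, which keeps useful recruitment while making rescue depend on catalysis. Compare active, dead and enzyme-free versions at equal mCherry, and confirm that FT671 lowers EGFP. Then run pilot dilution series in stable pools on separate days, and calculate replicates from the scatter in log IC50.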